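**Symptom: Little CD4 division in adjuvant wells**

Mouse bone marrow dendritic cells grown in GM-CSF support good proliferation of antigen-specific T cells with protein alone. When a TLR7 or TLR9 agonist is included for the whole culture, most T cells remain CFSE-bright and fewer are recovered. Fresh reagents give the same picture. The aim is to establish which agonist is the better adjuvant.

**Likely cause**

The agonists induce nitric oxide and prostaglandin E2, which halt and can kill T cells. A failed rescue with an NO synthase inhibitor does not clear nitric oxide, because PGE2 is still active. IL-2 falls too, but supplementing it will not restore division.

**Remedy**

1. Prepare four arms, dosed at plating: solvent, L-NMMA at 40 μM, indomethacin at 10 μM, and both. The combined arm is essential because rescue is synergistic.
2. Within each, compare vehicle and agonists with and without antigen. For OT-II, use 25 μg/ml ovalbumin, 5×10^5 T cells and 1×10^5 dendritic cells per well of a 48-well plate.
3. Include inhibitor-free wells with 0.1 μM cognate peptide to distinguish agonists that all flatten the protein response.
4. Collect supernatant on day three or four for a Griess assay and for PGE2 and IFN-γ ELISAs.
5. Record CFSE dilution, viable numbers and the dead CD4 fraction on day four. Inspect antigen-free wells for TLR7-driven death.
6. Express every response relative to antigen alone under the same inhibitor treatment.

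**If division stays low**

Look for residual nitrite or PGE2 and titrate the corresponding inhibitor.

**Before choosing an agonist**

Report rescued stimulation and uninhibited suppression separately. The best performer under double blockade can be much weaker in animals, and lower suppression, nitrite and PGE2 without drugs may be the better guide. This association has little evidence behind it and needs checking.

Run a two-week culture with medium changes, starting from 5×10^3 T cells and 1×10^5 dendritic cells, since inhibitor effects vary with duration and precursor number. Spike in congenic cells at harvest and multiply the number added by the target-to-reference event ratio. Then confirm the ranking in mice around day eleven, as day four may show no difference.

Human cells, other dendritic cell types and washout protocols require their own validation.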